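How can a search miss the commonest example of what it seeks? Biologists locate DNA sites for paired proteins by looking for two copies of the sequence that one protein prefers. When the partners sit very close, one may prefer quite different bases, and those sites go unreported. The search knows only one version of its target.

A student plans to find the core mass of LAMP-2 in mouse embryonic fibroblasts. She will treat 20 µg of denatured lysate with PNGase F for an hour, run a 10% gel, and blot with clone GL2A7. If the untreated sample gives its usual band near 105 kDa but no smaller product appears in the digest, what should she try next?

Her antibody, like the search sequence, is being asked to find an altered target, and anything lacking the recognised feature will register as missing. Digested LAMP-2 corresponds to the tightly spaced site. It could be plentiful on the membrane while she spends days adjusting the transfer.

GL2A7 can lose its signal after PNGase F, leaving nothing at the expected 40–50 kDa. The reason is untested and laboratories differ, so she should check her own digest. She should run an identically incubated, enzyme-free sample beside it, and probe for LAMP-1 with C54H11. Normal LAMP-2 in the former and strong, shifted LAMP-1 would implicate recognition. To display the shift, she needs an antibody validated on deglycosylated LAMP-2. One against the cytoplasmic tail of the appropriate isoform is the candidate to try.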